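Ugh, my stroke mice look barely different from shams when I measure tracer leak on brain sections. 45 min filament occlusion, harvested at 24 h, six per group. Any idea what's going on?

Most likely you're losing tracer in processing, or tracer left in vessels is masking the leak, provided the strokes took. Stain adjacent sections with cresyl violet and for mouse IgG to find out.

- If there's an infarct with IgG leak, suspect the tracer method. Bright vessels in shams mean you need better perfusion. No signal anywhere suggests washout or failed injection, so try lysine-fixable 3 to 10 kDa dextran intravenously for 30 to 60 minutes.
- If there's little infarct, check filament size and require a Doppler drop of at least 70 to 80%.
- If there's an infarct with little IgG, leak may be modest. Try 60 minutes of occlusion or a 48 to 72 hour harvest.

Also reanalyze as ipsilateral/contralateral ratios within striatum, since whole-section averages dilute small lesions.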